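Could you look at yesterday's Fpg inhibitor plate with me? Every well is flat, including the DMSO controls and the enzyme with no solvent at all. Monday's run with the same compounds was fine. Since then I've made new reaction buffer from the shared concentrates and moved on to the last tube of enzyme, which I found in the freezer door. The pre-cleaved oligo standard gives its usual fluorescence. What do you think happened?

My bet is that the last tube of Fpg is dead, probably from repeated warming in the freezer door. The flat solvent-free control clears the compounds and DMSO, and the normal standard clears the reader. The new buffer is the next suspect, through a dilution error, wrong pH or bad shared stock. Less likely, the substrate was left out or the wrong oligo used.

You can separate these in half an hour with freshly diluted substrate and a no-enzyme well for each buffer:

1. Test the suspect enzyme in yesterday's buffer. If it now works, the plate had a setup error and you can simply repeat it.

2. Test it in Monday's buffer or the supplier's. If only this works, remake yours from independent stocks, checking pH, salt and BSA.

3. Test borrowed or new Fpg in both buffers. If it works where yours fails, replace your enzyme. If nothing works, anneal fresh substrate.

If you have no other Fpg, try ten times your usual amount in trusted buffer. A weak signal suggests that most of the activity has gone, and I wouldn't screen with what remains.

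Keep the replacement in small aliquots at the back of the freezer, at the recommended temperature, and run a few control wells before committing compounds to the repeat plate.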